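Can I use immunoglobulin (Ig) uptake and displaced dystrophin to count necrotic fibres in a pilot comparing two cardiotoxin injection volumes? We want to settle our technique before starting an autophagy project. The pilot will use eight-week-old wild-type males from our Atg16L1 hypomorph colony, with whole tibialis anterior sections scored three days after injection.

Yes. That rule can mislead in the hypomorphs themselves, where unquantified images show widespread Ig and displaced dystrophin in otherwise normal-looking fibres beyond the day-3 lesion. Those fibres seem to survive, so they need their own count and a day-6 check.

Your pilot animals are all wild-type, however, and injured wild-type muscle has no such leaky zone at day 3. The leakiness goes with the genotype, so coming from the same colony makes no difference. Count Ig-positive fibres as necrotic in the usual way and compare your two volumes.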